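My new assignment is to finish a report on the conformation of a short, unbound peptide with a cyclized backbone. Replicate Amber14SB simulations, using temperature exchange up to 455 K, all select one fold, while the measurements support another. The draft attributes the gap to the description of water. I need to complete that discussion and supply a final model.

Identical protocols inherit identical barriers. Where ring closure makes ψ rotations cooperative, replicates can all lodge in one wrong fold, so the draft's claim is premature. I'll first rerun with more heat and the same physics, watching for two-way flips and a falling 300 K population. Then I'll vary the sampling algorithm and torsion terms one at a time. My final model will be the top cluster's centroid from an evenly weighted mixture of Amber96 and Amber14SB runs under two samplers, because false folds tend to scatter while the true one accumulates.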